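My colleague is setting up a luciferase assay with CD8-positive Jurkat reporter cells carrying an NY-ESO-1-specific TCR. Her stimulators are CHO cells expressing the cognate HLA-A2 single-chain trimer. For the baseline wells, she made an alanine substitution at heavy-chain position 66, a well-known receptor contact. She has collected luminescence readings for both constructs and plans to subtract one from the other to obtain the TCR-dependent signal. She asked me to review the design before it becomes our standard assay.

Light accumulates in these wells according to both how well the TCR engages each trimer and how many trimers are displayed. Her K66A mutation can affect both. Hotspots mapped with other peptides often leave some recognition, so she may be subtracting real signal. K66A can also reduce surface expression even with the peptide tethered, so a dim well could simply contain less ligand.

I recommend rebuilding the cognate trimer with valine 152 of the mature heavy chain changed to glutamate. V152E can eliminate activation through unrelated TCRs while preserving surface display and CD8 function. She should sort mutant and wild-type clones for equally high HLA-A2 staining and add untransfected CHO wells to define background.

Support for V152E is limited to hepatitis B E183 and HIV Gag specificities, so her receptor needs its own check. She should coculture the clones for about three hours with primary CD8 T cells bearing that TCR, and adopt the control only if CD107a, IFN-γ and TNF all stay at the untransfected level.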